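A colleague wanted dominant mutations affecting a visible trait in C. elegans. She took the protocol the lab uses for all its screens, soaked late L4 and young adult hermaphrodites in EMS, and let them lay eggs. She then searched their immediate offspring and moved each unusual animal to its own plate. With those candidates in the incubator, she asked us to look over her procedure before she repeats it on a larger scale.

She should treat younger parents next time. EMS damage may take several divisions to become a mutation, so after late exposure this can happen inside the F1 embryo. That animal can look mutant yet transmit nothing. Early exposure lets mutations become fixed in the parent's dividing germline.

She should hatch bleached eggs without food, feed the larvae, and apply EMS at L2, about 16–24 hours later at 20°C. Clusters of mutant siblings usually stay small. Adults are clearly poor parents here, while the evidence against L4s is thinner. Scoring every candidate's F2 will show what fraction transmit.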